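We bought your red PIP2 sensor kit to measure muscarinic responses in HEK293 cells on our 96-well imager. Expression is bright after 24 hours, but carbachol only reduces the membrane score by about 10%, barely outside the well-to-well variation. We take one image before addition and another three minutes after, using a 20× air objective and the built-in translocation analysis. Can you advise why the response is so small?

The likeliest cause is that the three-minute image misses the peak. PIP2 usually falls within 10 to 30 seconds of muscarinic stimulation and can recover substantially within a few minutes. Try a few wells with 30 seconds of baseline, add carbachol to 100 µM final, and image every 3 to 5 seconds for three minutes, alongside a buffer-only addition. If you see a dip and recovery, use onboard dispensing or staggered additions to read every well at that minimum.

The next possibility, especially if you haven't added a receptor, is weak stimulation. Endogenous M3 receptors in HEK293 cells can give a good calcium response with little net PIP2 loss. If the time course stays shallow, coexpress M1 or M3, which usually makes depletion much larger and longer lasting. Pretreatment with 1 to 10 µM atropine should abolish the response.

Bright expression can also work against you, because excess sensor buffers PIP2 and raises the cytoplasmic background. Reanalyze your existing images with cells grouped by brightness. If the dimmer cells respond better, try a half and a quarter of the current amount of sensor reagent.

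Finally, a 20× air objective blends membrane and cytoplasmic light, so the built-in score can understate real translocation. For a translocating sensor, the rise in cytoplasmic fluorescence is often more reliable. Measure a region away from the edge and nucleus, subtract background, and divide by each cell's own baseline, which also reduces well-to-well variation. Aim for 50 to 70% confluence, and use confocal mode or 40× if available. Check the readout specified in your kit protocol too, since some red PIP2 sensors report through brightness and need whole-cell intensity analysis instead.

You can test all of this on one plate by running the time course at three sensor amounts, with and without added receptor. If even the receptor wells stay flat, test fresh carbachol with a green calcium dye. A strong calcium response would point toward the sensor or imaging, so send technical support your raw images and lot number.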